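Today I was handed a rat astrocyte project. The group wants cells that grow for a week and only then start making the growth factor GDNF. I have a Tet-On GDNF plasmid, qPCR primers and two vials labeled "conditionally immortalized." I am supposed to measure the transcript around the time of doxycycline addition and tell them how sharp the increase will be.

The word "conditionally" makes me ask what the condition is. I need the original description of this line, including each added regulator and the promoter on the immortalizing gene. If it uses Tet-Off, the cells contain tTA, which would drive my plasmid throughout that first week. Doxycycline would pass the promoter to rtTA, probably with little net change. I am inferring that for these astrocytes, so I will test it.

I will put a Tet-responsive reporter with no rtTA into the untouched line. If it is bright and doxycycline dims it, I have resident tTA. I will follow parental growth too, in case the drug switches off immortalization.

For GDNF, I will collect treated and untreated wells at 0, 24 and 48 hours. Induction is 2^(untreated ΔCt − treated ΔCt), where ΔCt is transgene Ct minus reference Ct. I care most about the untreated ΔCt, because the project needs a quiet first week.

If tTA is active, changing serum will not provide that, and I will propose a cumate switch or another host.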